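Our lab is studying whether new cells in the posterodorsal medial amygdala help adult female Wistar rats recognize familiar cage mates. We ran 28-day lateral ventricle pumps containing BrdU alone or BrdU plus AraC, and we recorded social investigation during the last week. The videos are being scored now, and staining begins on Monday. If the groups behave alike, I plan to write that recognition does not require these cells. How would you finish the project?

Hold that conclusion. Although evidence is limited, ventricular BrdU and AraC appear to miss medial amygdala progenitors, acting mostly near the ventricles even after 28 days. Sparse staining and normal recognition could both reflect absent exposure.

Add an AraC-versus-vehicle cohort, giving every rat daily intraperitoneal BrdU instead. Calculate 1 − (mean AraC count ÷ mean vehicle count) separately for your target and the anteroventral periventricular nucleus. If only the latter shows suppression, try amygdala infusion and verify that too. Your claim requires a demonstrated loss of new cells in the amygdala itself.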